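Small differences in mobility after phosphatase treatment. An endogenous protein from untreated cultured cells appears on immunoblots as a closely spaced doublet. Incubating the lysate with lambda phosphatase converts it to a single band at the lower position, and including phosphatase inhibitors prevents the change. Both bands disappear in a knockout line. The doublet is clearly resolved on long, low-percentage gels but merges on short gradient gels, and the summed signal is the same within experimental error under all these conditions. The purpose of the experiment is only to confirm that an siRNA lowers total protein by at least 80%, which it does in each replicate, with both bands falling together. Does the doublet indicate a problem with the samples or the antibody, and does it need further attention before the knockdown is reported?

No, the samples and antibody are fine, and you can report the knockdown as it stands. Loss of both bands in the knockout establishes specificity, and the inhibitor-sensitive collapse with phosphatase identifies the upper band as a phosphorylated form. The unchanged summed signal shows that phosphorylation is not appreciably affecting detection, and merging on short gels simply reflects lower resolution.

Quantify both bands together within the linear range, normalise to your loading control, and compare with the control siRNA. The short gradient gels are convenient for this because they give one band to measure.

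If the figure shows the doublet, add a sentence to the legend, such as "The protein migrates as a phosphorylation-dependent doublet; both bands are absent from knockout cells and were quantified together."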